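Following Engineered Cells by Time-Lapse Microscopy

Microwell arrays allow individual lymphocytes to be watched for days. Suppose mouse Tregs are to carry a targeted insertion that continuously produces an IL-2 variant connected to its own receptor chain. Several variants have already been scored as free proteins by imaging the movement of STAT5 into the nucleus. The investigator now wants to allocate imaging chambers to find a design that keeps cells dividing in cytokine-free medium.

A response to free cytokine measures activation of available receptors, and does not reveal whether a receptor stays available with its ligand permanently attached. Consequently, a feeble soluble agonist can sustain a fusion's signal while a powerful one leaves cells essentially starved.

Allocate chambers to weak and strong variants alike, each with several connectors. Track survival and divisions for five days beside fed and unfed controls, and choose on those records rather than on one image of nuclear STAT5. This inversion is sparsely documented, so do not presume that the weakest will win.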